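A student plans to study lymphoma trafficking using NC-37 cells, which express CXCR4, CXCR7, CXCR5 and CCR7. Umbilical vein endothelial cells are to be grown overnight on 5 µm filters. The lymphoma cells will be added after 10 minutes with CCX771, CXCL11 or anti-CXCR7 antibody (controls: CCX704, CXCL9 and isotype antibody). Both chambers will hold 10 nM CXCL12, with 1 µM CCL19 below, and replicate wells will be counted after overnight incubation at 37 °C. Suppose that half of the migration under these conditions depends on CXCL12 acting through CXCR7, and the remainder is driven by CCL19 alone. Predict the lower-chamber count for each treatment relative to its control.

CXCL12 is at the same concentration on both sides of the filter, so it supplies no imposed gradient, and one might doubt that blocking it could alter the count. It does not need to provide direction, however. CCL19 does that through CCR7, while uniform CXCL12 can increase the number of cells that respond and cross the endothelium. We are told that this contribution runs through CXCR7 and accounts for half of the migration, so the lack of a gradient does not change the prediction.

CCX771 and CXCL11 both compete with CXCL12 for CXCR7, and a blocking antibody denies it access to the same receptor. Ten minutes is enough for binding at the usual saturating concentrations, and the agents go into the well with the cells. None of them targets CCR7, so migration driven by CCL19 alone should continue. The controls should leave both components intact: CCX704 is an inactive analogue of CCX771, CXCL9 shares CXCL11's receptor CXCR3 but does not bind CXCR7, and the isotype antibody does not recognise the receptor.

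Each treatment should therefore give a lower-chamber count of roughly 50% of its matched control: CCX771 against CCX704, CXCL11 against CXCL9, and anti-CXCR7 against the isotype. The three controls should resemble untreated wells, and the treated wells should fall to about the level expected with CCL19 alone. Incomplete receptor occupancy would leave a count somewhat above half.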